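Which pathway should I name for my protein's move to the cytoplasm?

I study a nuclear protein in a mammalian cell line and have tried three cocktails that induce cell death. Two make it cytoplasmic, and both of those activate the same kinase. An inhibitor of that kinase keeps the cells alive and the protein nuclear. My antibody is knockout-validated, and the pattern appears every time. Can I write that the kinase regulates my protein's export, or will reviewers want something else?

You first need to see what a similar nuclear protein does under each cocktail. Dying cells can release a protein selectively under one stimulus and along with its neighbors under another. A good antibody reports both faithfully, and your inhibitor could stop either by keeping the cells healthy. At present, you have a localization change of untested specificity.

Pick a comparator close to your protein in size and resting distribution. A paralog is best, unless it shares the regulation you are proposing, in which case use an unrelated soluble nuclear protein. Don't rely on your usual histone or lamin marker, since those can remain after soluble proteins escape.

Next, image the pair under all three cocktails. This matters most, because a comparator that stays nuclear in one may pour out in another. Use the same line, labeling method and schedule, and include times before the cells burst.

Quantify each protein as C/(C+N), using integrated cytoplasmic (C) and nuclear (N) signal after background subtraction. Ask whether the change exceeds the variation between untreated replicates, then verify it by fractionating the endogenous proteins.

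Now read the cocktails one at a time. If yours moves alone, call it selective relative to that comparator. If both move, say that release is not specific to your protein. That is too little evidence to establish how widespread the release is or what causes it, so try an inert nuclear reporter if you want to claim leakage.

Where release is selective, apply each ingredient separately before naming your kinase. A single component may move the protein without activating that kinase at all. Follow up with inhibitors and genetic perturbations.

Finally, if you care whether the protein contributes to death, deplete it under each cocktail and attempt rescue with a version confined to the cytoplasm. Include the nonselective conditions, since protein released that way may still have an effect.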